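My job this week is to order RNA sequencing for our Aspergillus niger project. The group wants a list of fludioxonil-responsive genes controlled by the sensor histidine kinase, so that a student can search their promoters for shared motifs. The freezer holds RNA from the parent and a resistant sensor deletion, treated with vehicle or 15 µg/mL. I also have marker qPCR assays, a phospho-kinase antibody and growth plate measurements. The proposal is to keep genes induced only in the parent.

That filter assumes the drug cannot reach these genes once the sensor is gone. Resistance on plates does not guarantee this. If 15 µg/mL partly bypasses the sensor, real targets will rise in both strains and be discarded. The student would then search a depleted list, with true targets mixed into the background set.

Before ordering, I will use the plates to estimate the parent's IC90, the concentration giving 90% growth inhibition, and calculate 15 divided by that value. A ratio near a hundred would worry me, although there is no established cutoff and plates only approximate broth.

Next I will treat both strains with vehicle and 1, 10 and 100 times the IC90, matching the culture age, medium and exposure planned for sequencing. Marker qPCR and blots will show the lowest dose that clearly activates the parent. That is the dose to sequence, with vehicle controls for both strains so I can see baseline shifts.

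I will label the gene list with its dose. The frozen RNA can wait until I know where it falls in the series.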